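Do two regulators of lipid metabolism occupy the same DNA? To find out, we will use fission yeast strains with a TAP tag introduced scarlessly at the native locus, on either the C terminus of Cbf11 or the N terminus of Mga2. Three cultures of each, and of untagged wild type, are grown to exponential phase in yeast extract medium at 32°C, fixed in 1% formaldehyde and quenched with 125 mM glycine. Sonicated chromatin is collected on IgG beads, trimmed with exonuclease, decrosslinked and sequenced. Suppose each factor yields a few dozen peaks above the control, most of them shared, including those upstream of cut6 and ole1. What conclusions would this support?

Exonuclease-trimmed ChIP was developed on soluble nuclear factors that retain their tags and crosslink close to DNA. Cbf11, a CSL-family DNA-binding protein, fits. Mga2 belongs to a family made as membrane-anchored precursors, so processing could separate tag from active protein. However, the N-terminal fragment enters the nucleus, and that end carries the tag. Formaldehyde can capture it even through a partner.

Either tag might impair function, but it would have to redirect binding to produce this overlap. Damage would more likely weaken peaks than send two separately tagged proteins to the same lipid gene promoters. Normal growth and morphology would readily exclude deletion-like behaviour.

Highly transcribed regions can also give shared false peaks that an untagged control incompletely removes. These typically cover gene bodies and tRNA genes, and poorly explain a small set of peaks that includes the cut6 and ole1 promoters.

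The result would support Cbf11 and Mga2 occupying largely the same limited set of sites during exponential growth in rich medium, consistent with joint regulation of lipid genes. It would not establish simultaneous occupancy, direct DNA contact by Mga2 or transcriptional effects. Mapping Mga2 in cells lacking Cbf11 would test recruitment.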